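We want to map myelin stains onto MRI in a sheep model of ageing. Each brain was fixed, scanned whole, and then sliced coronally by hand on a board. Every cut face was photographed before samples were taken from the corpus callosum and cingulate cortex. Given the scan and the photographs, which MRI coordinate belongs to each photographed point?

Register each photograph twice, once per hemisphere, finish both fits with a joint 3D deformation, and blend them. This follows from how a slab is made.

The knife passes through tissue as it lies on the board. By then the fissure may have opened or closed, and the hemispheres may have slid lengthwise. If they moved by a and b, a flat cut at depth z exposes tissue scanned at z − a on one side and z − b on the other. One gently curved surface cannot follow that step, which lies just where the samples were taken.

Each side remains smooth, however, so give each its own 3D MRI mask. Convert the photograph to grayscale at MRI resolution. Since brightness differs between modalities, compare modality independent neighborhood descriptors (MIND), which record each pixel's similarity to its eight neighbors. Minimize their summed Euclidean distance with a bounded, gradient-free optimizer, adding freedom in stages for each mask:

1. The pose is unknown, so search rigidly over about 20 mm of depth and 30° about each axis, refining the best candidates from coarse to fine.
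2. Tissue stretches, so fit a 3D affine transformation.
3. Stretching is uneven, so fit in-plane displacements at about 32 evenly spread control points, interpolated with Gaussian radial basis functions.
4. Tissue also bends out of plane, so optimize all three components together, letting depth changes replace false in-plane corrections. Human tissue can need 6 to 7 mm, so do not assume 3 mm suffices in sheep.

The callosum is continuous, so the mappings must join: T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). An untested but reasonable w falls smoothly from one to zero across the midline, over a width that aligns the callosum without folding.

Overlay gray-white boundaries after every stage and after blending, and question Jacobian changes far beyond 10%. Sliding is inferred and support for blending is visual, so measure accuracy with independent landmarks.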